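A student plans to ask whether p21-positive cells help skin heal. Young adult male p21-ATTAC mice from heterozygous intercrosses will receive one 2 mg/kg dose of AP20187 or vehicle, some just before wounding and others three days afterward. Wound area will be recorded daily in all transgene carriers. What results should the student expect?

Wound edges express p21 within hours, so early repair is already under way before a late dose.

**Which mice should heal more slowly?** Homozygotes dosed before injury should show an early delay.

**Which results could mislead?** Expect no significant effect in heterozygotes, or through day 6 after day 3 dosing. Neither shows that the cells are dispensable.

**How should the student check, given that labs' results differ?** Dose 3 hours before wounding, measure closure on days 1–3, and count dermal p21-positive cells in separate mice 24 hours after dosing. Choose homozygotes if they deplete clearly more.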